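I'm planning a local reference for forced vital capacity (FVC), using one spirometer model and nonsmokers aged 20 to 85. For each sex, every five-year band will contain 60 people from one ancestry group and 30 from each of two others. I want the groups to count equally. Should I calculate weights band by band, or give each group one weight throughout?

You are fitting one age curve to several populations, which can mislead if their proportions vary with age, because a change of membership then reads as ageing. That is probably why the pooled GLI 2023 reference, with constant weights and Europeans dominating its oldest data, flattens late in life. At average height, its FVC passes even the GLI 2012 European prediction after about 78 in women and 91 in men, lowering percent predicted.

But this needs a changing mix, and your quotas fix it at 2:1:1. Weights calculated band by band would come out identical. Use one weight per group: 1 for the large group and 2 for each small one. Each then contributes a third in every band, and you can fit each sex as usual.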